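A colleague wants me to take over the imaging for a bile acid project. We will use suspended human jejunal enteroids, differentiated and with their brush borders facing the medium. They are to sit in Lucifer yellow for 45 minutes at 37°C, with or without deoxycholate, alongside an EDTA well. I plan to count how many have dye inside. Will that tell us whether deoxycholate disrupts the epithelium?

The brush borders face outward, so these enteroids are apical-out. Intact ones keep Lucifer yellow out for at least 90 minutes, which covers our incubation.

With basal-out ones I'd hesitate, since they accumulate it despite sound junctions. That finding varies from lab to lab, and I'd check by loading, washing and seeing whether the signal lasted until EDTA released it.

Our orientation needs no such change. I'll image with dye still in the bath, use the untreated and EDTA wells as references, and count filled enteroids as leaky.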